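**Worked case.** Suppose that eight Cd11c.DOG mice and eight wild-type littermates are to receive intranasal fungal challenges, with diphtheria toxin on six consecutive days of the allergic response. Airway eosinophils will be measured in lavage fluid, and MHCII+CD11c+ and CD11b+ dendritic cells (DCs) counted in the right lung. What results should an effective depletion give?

Begin with what the counts contain. Each is a mixture, whose net change is the sum of its members' changes. Stable members weaken the apparent response, and members moving the other way subtract from it. Reaction time experiments offer a mild example. People slow down when a learned sequence changes but adjust within a few repetitions, so an average across all repetitions probably understates the disruption.

In these lungs, conventional DCs are the members that decline. What arithmetic cannot predict is that CD64+ inflammatory DCs increase, possibly through precursor recruitment, and can make up the whole deficit. Eosinophilia should therefore ease while both DC counts show little or no fall. An investigator might conclude that depletion had failed and that the improvement had nothing to do with DCs.

Effective depletion must be recognised in the subsets. Stain additionally for XCR1, Mgl2, CD64 and CD26. Remove macrophages with a combination of markers, since rejecting every CD64+ event also removes the expanding DCs. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory cells, and plot absolute numbers beside the totals. Relative to the littermates, expect fewer XCR1+ cDC1s, fewer Mgl2+ cDC2s and more inflammatory DCs.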